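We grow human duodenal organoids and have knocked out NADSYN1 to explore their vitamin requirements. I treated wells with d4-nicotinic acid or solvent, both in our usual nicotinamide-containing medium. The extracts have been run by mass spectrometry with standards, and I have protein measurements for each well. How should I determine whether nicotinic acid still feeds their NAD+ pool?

Sum all NAD+ isotopologues per milligram of protein, then calculate treated minus solvent, with a confidence interval across independent cultures. That difference measures pool expansion. Repeat for M+0 alone.

Scoring deuterium alone could miss the entire response, since BST1 can trade the tagged base on nicotinic acid riboside for ordinary nicotinamide, opening a synthetase-free route to unlabeled NAD+.

Matching total and M+0 gains suggest this route when tagged nicotinic acid riboside and untagged nicotinamide riboside accumulate too. Support comes from limited mouse work, so check whether deleting BST1 abolishes any gain in your organoids.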